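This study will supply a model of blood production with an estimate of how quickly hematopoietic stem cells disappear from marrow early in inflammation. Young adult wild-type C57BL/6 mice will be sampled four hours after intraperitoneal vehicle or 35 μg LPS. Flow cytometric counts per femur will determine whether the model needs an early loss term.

The usual precaution of requiring CD201 would feed a staining change into the loss rate. In this setting, CD201 declines steeply within the Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ gate while the gated total is maintained. Exchanging Sca-1 for CD201 risks the same distortion.

We will therefore model counts from that conventional gate in both arms, a choice made for transparency rather than demonstrated accuracy. CD201⁺ frequency, CD201⁺ count and CD201 intensity will be tabulated separately. We will reserve functional estimates for transplantation and add no loss term on CD201 evidence alone.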